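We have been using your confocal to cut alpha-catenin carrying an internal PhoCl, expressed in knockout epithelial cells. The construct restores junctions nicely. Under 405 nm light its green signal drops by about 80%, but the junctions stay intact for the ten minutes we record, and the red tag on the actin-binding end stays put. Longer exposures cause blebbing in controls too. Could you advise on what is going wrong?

My best bet is that PhoCl is cleaving, but the fragments are not separating within your recording. Green loss is immediate, whereas the original PhoCl dissociates with a half-time of roughly eight minutes in solution, and tension may not speed that up. Keep the tolerated exposure and image red every two minutes for 45 to 60 minutes.

These are the possibilities, likeliest first:

- Release is slow or incomplete. PhoCl2f or PhoCl2c with flexible linkers may help, but don't count on rapid release.
- The fragments separate, but the red end stays on junctional actin. Compare red FRAP with and without cleavage, since faster recovery suggests release.
- Enough adhesion survives through uncut protein, vinculin or desmosomes. Try stretch or newly forming junctions after a calcium switch, and illuminate both neighbouring cells entirely so that intact protein cannot exchange in.
- Some green loss is bleaching. Minimise 488 nm imaging and spread the 405 nm dose over weaker, spaced pulses, which may also reduce blebbing.

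Alongside the longer movie, illuminate a small culture throughout and blot for the red tag against a dark control. A fragment of the expected size confirms cleavage, though not separation, because SDS pulls the pieces apart.

If release stays poor, I would coexpress two halves split at your insertion site, the first ending in mCherry-AsLOV2 and the second starting with Zdk2-YPet. This noncovalent pair holds about 10 pN for minutes in darkness and releases under weak 458 nm pulses. Use the V416L variant, which limits rebinding between pulses, and image at 514 and 561 nm. It may behave differently in alpha-catenin, so confirm rescue in darkness and include a light-insensitive AsLOV2 control.

If that also fails, a dTAG degron on alpha-catenin is a good fallback, although it typically takes an hour or more and sacrifices spatial control.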